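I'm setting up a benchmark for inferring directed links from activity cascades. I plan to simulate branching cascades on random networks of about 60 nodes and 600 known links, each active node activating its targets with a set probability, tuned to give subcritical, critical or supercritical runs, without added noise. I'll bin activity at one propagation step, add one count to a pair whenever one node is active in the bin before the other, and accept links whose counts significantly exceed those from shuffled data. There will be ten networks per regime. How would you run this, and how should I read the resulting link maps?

With ten targets per node, I'd expect criticality near a transmission probability of 0.1, so I might try 0.05, 0.1 and 0.2. I'd seed single nodes and specify refractoriness and a stopping rule.

What bothers me is who gets the credit. If A activates B and C, and C then activates D, I count B to D although that link may not exist. With one active source there is no ambiguity, but ten active nodes followed by ten more generate a hundred counts for roughly ten to twenty real transmissions. That happens without any noise, and in a network this small and dense, supercritical runs will reach such levels routinely.

Would shuffling remove it? Scattering events across time destroys the bursts, so almost any pair could look significant. Swapping node identities while preserving bin sizes and node totals removes much of that background. However, it doesn't reproduce the shared inputs or activation order of particular pairs, and more cascades make those residual biases more significant.

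So I'd read the maps as successive coactivation, expecting good recovery in sparse subcritical runs, shuffle-dependent accuracy near criticality, and substantial false links in supercritical runs. I'd use the constrained shuffle and compare raw counts with counts weighted by one over the number of active sources, plus counts from single-source bins alone. I'd score false and missed links against the known wiring as cascade number grows, and I wouldn't interpret extra density or clustering in the supercritical maps as network structure.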